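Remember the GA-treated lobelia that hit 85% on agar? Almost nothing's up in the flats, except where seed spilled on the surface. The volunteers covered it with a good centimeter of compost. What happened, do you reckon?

They were almost certainly buried too deep. Lobelia seed is like dust and germinates best in light, and a centimeter of compost leaves it in the dark. GA can stand in for light, so some may well have sprouted, but seedlings that small don't have the reserves to reach the surface. The spilled seed is your accidental control, showing that the same batch does fine with that compost and watering.

I'd resow now. Fill the flats with fine, sieved mix, firm it level and water before sowing. Treat the seed with GA as before, let it dry just enough to flow, and scatter it on top. Press it in with a dry board and leave it uncovered. Water from below or with a fine mist, since a watering can will wash it under. Keep the flats at about 20 to 24°C beneath a clear lid, in bright light but out of direct sun. Expect seedlings in one to three weeks, and ease the lid off over several days once they're up, so they don't damp off.

If seed is short, the old flats are worth a look. Spread a teaspoon of compost from sowing depth in a saucer of water and use a hand lens. Pale threads mean the seed sprouted and is mostly lost. If you find none, it may still be waiting, so skim off most of the covering, spread that thinly over another tray, and keep both moist and lit for three weeks. The seedlings from the spill can be pricked out in little clumps once you can handle them.

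For the volunteers, mix the seed with about ten parts fine dry sand so they can see where they've sown, and show them one finished flat. Covering seed is second nature to most gardeners, so write "Press in, do not cover" on the packet and take the spare compost off the bench before handing it out.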